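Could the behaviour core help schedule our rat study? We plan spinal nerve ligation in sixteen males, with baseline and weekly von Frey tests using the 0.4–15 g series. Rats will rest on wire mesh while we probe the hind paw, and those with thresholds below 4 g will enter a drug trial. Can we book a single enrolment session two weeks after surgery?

Enrolment rests on a customary stimulus range, and such ranges mislead when transferred to a less responsive target, whose thresholds then lie out of reach. That happens on the chin of rats rearing to eat from the hand. Thresholds there average 16–32 g, so filaments must reach 40 g, and a postoperative rise on the uninjured side can masquerade as hypersensitivity.

You, however, are testing the resting rat's hind paw after nerve ligation, the very use for which this series was established. Sensitised paws respond well within it.

Go ahead and book the session. Let the rats settle on the mesh, start at 2 g, and use the ordinary up-down procedure with its 15 g cutoff. Enrol those below 4 g and randomise them to treatment.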